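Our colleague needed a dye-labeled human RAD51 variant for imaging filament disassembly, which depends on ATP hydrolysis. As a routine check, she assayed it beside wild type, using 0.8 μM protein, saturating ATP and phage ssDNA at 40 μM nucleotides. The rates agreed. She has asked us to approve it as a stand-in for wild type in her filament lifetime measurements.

Approval should wait. Her check used 50 nucleotides per protomer, where wild type is probably well past its activity peak and can resemble a protein almost twice as slow. Such a hidden defect could distort her lifetimes.

She should compare both proteins at 2.4 μM nucleotides, or three per protomer, and titrate from 0 to 24 μM to verify each optimum. Peaks matching in height and position would support the substitution. A lower, unmoved peak suggests slower hydrolysis, while one requiring more DNA warrants a direct binding test.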